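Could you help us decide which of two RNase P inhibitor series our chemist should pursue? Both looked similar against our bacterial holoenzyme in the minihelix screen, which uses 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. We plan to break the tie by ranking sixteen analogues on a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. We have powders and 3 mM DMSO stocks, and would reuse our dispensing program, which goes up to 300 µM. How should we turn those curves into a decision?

Settle the solvent first, because the ranking depends on it. Your program delivers 100 × 0.3 mM / 3 mM = 10% DMSO, which I would expect to slow the new assay badly. RNase P may take 30% when cutting a minihelix in a high-ion buffer and still be limited to roughly 2% with a mimic in a buffer like yours. You could end up choosing a series from a faint residual signal, with vehicle normalization making the controls look fully active.

1. Find your limit, since those figures come from only a few bacterial systems. Using the mimic and its buffer, measure initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO. Divide by the rate at zero and keep levels where the result is close to one. If 10% qualifies, your stocks are fine.
2. Compare that limit with your doses. At 2%, your present stocks reach only 60 µM, and reaching 300 µM would take 15 mM stocks.
3. If you cannot concentrate every analogue enough, make fresh stocks from powder in PEG 200. About 10% final can work with the mimic, but repeat the titration with PEG and confirm that each compound stays dissolved. Use the same solvent and percentage for both series.
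4. Establish the linear phase in that solvent and collect all sixteen curves within it. Put both vehicle and solvent-free controls on each plate.
5. Run the leading compounds on a denaturing gel to exclude fluorescence artifacts.
6. Test those leaders for direct binding and dose-dependent substrate displacement, and check whether they merely bind the substrate RNA.

Choose the series with the best potency that survives these checks. Do not pool the new values with the screening numbers, because changing substrate, buffer and solvent can shift an IC₅₀ by roughly an order of magnitude either way.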